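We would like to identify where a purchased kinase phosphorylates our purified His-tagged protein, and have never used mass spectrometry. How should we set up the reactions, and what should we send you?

Set up three reactions from one protein batch: complete, without kinase, and without ATP, with at least the first two in triplicate. Start with 5 µg of your protein and 100 to 250 ng of kinase in 30 µl of the supplier's buffer, with 10 mM MgCl2 and 200 µM nonradioactive ATP, for 60 minutes at 30°C.

Stop with SDS sample buffer, run a gel and stain with colloidal Coomassie. Cut out your protein's bands, including any shifted material, using gloves and clean blades to limit keratin. Send them chilled in separate labelled tubes. If the kinase runs at the same size, ask us about digestion in solution.

Send every control for identical processing, since even bacterially made protein can show sporadic phosphosites without kinase. Not every preparation does, so check yours, and count only sites that rise reproducibly above the no-kinase controls.

Include the exact tagged sequence, expression host, kinase details, buffer recipe, gel image and any suspected sites, so we can choose a protease. If possible, check phosphorylation on a Phos-tag gel first.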